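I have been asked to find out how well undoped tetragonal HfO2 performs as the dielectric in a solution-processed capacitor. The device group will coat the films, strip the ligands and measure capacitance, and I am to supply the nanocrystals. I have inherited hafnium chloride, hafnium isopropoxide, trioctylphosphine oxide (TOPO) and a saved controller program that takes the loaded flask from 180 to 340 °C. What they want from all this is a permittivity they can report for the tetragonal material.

That permittivity will only mean something if the particles really are tetragonal, and the saved program would give me monoclinic rods. Nucleation probably starts on the way up, where elongated growth is favored. I need the precursors to meet solvent that is already hot.

In the glovebox I will blend 0.64 g of HfCl4 with 0.95 g of the isopropoxide's isopropanol adduct, 2 mmol each, and seal them in a transfer vessel. I will heat 10 g of degassed TOPO under argon to 340 °C, then add the powder all at once with strong stirring and an argon counterflow. The vapors are flammable and corrosive, so I need the hood and a shield. If finer particles would suit the coating, 390 °C gives slightly smaller ones of the same phase. I will try a two-hour hold and wash with acetone at about 80 °C.

Diffraction comes before any devices. Whether the phase survives film processing is untested, so I will repeat it after ligand removal and any anneal before calling the permittivity tetragonal.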